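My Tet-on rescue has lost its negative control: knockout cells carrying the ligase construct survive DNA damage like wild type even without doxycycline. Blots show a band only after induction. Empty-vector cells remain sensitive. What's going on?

Your Tet promoter is most likely leaking. A little ligase can be enough for repair while remaining below the blot's detection limit, and the sensitive empty-vector cells fit that.

- Basal transcription is the likeliest source, especially with multiple integrations. Rederive at low copy number (an MOI below 0.3 for lentivirus), ideally with a TRE3G promoter, and screen clones for damage sensitivity without doxycycline and rescue with it.
- Tetracyclines in serum, or carryover from earlier induction, can add to the leak. Grow never-induced cells in tetracycline-free serum for about a week and retest.
- Less likely, if the line is clonal, you picked a revertant or otherwise resistant clone. Check the knockout alleles and test independent clones.

The quickest discriminator is siRNA against the ligase in uninduced cells, run alongside the serum change. Target a transgene-specific region if possible. Restored sensitivity points to leak, although a negative result is inconclusive when so little protein suffices.

If you can't get a tight clone, add a degron such as dTAG to remove the residual protein. If you only need to demonstrate rescue, compare wild-type ligase with catalytically dead ligase and empty vector in matched pools, all with doxycycline. That gives you a negative control that doesn't depend on the promoter being off.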